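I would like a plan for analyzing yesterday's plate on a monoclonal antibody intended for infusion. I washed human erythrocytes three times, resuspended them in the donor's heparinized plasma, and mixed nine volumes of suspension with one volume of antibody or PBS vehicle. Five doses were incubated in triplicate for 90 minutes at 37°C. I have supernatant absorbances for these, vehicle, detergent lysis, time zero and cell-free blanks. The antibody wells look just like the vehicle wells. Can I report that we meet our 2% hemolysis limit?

You can use the ordinary vehicle-based calculation, and report a pass if the numbers bear out what you see.

A match to vehicle can mislead when washed cells are incubated in protein-free buffer. The control cells may then lyse more than cells protected by the test protein, and a matched inert protein such as bovine serum albumin is needed to define zero. Your cells went back into plasma before dosing. Every well therefore contains abundant albumin, and the vehicle wells have the same protection as the antibody wells. You do not need another control or a new plate.

1. Inspect the cell-free blanks. Plasma has some color of its own, which cancels when every well contains the same amount. If the antibody or detergent adds absorbance, subtract the corresponding blank from each condition.
2. Compare vehicle with time zero. Little change indicates that the cells tolerated incubation. A large rise would call for checking the age and handling of the blood.
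3. Confirm that the detergent reading lies within the reader's linear range. If you diluted that supernatant, account for the dilution, because this value sets the whole scale.
4. Calculate percent hemolysis for each well as 100 × (A_antibody − A_vehicle) / (A_detergent − A_vehicle), using mean absorbances for the controls.
5. Plot the mean and spread at each dose. Look for an upward trend and check that the uncertainty is small enough to distinguish your values from 2%. Slight scatter on either side of zero is expected.
6. Report the doses, incubation conditions, plasma content and control readings with the percentages.

If all doses lie clearly below the limit, state that the antibody caused less than 2% hemolysis relative to vehicle in this donor's plasma, over the tested range, after 90 minutes at 37°C.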